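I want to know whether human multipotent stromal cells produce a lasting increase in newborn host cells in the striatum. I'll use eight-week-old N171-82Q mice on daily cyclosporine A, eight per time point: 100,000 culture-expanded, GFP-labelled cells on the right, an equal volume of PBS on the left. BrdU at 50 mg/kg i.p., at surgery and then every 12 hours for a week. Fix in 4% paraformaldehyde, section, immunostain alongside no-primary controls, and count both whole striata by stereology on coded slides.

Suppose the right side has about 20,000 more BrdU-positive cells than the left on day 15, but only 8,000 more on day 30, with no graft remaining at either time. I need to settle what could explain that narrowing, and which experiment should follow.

The narrowing most likely means that many of the extra cells born in the first week have died, left the striatum or divided enough to dilute their BrdU. It doesn't show whether production of new cells has slowed, so the next experiment should label later.

Each BrdU dose is available for only a few hours, and dosing ends on day 7. Both counts therefore follow the same early cohort and its descendants, while cells that first divide later go unseen. I'll look at each side's absolute counts too, since a rise on the left would also narrow the gap.

Could the lost 12,000 be human cells that took up BrdU and were then rejected? That would require thousands of them to be present on day 15, and the graft is already gone by then. The cells weren't labelled before implantation and should divide little in the brain, so they would also leave little BrdU for neighbours to pick up. I can treat both counts as host cells.

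Next I'll repeat the design with separate groups given BrdU on days 8 to 14 or days 23 to 29, and fix on days 15 and 30 respectively. I'll add Ki-67 for current division, and doublecortin, NeuN, GFAP and Iba1 for identity. A right-sided excess in the late window would show that increased production outlasts the graft. Equal sides would indicate a temporary burst, with some of its cells persisting to day 30.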